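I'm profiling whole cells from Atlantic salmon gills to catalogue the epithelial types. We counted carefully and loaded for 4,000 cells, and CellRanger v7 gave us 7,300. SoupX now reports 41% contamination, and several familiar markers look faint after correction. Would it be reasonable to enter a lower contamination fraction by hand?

Check your cell calls first. Those extra barcodes may be mostly empty droplets, which can inflate SoupX's estimate severalfold, and a manual fraction would leave them in your catalogue. Plot log UMIs per barcode. If there is a distinct low peak, rerun CellRanger with `--force-cells=4800`, increasing that if necessary to keep part of the peak visible. Then cut at your library's trough, sparing any population with distinctive markers. Recluster, rerun SoupX with the full raw matrix, and correct once neighbouring caps give similar estimates.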